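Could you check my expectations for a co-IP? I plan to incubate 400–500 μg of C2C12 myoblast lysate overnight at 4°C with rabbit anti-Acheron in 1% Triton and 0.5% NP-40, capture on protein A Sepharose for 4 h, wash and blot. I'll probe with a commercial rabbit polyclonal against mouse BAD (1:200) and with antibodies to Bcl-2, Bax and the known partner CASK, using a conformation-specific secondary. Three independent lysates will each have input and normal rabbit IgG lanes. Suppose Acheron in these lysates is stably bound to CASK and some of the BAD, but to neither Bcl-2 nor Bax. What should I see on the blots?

The band most open to confusion is BAD, which runs at roughly 23 kDa, close to the light chain of your rabbit precipitating antibody. An ordinary anti-rabbit secondary could obscure that region, including Bax at about 21 kDa and Bcl-2 at about 26 kDa. Your conformation-specific secondary should largely ignore the antibody chains, provided that you fully reduce and boil the eluates. Any residual signal should also appear with an equal amount of normal rabbit IgG, so it is unlikely to mislead you.

The detergents deserve a thought too, because Triton and NP-40 can change Bax conformation and promote its binding to Bcl-2. That would matter if you were testing their association with each other, but it doesn't attach either to Acheron. BAD could conceivably bridge to Bcl-2, although it would have to hold both partners at once in enough complexes to survive washing, and nothing in your premise suggests that. Conversely, overnight incubation in detergent can lose weak partners, but stable complexes should generally survive these nonionic conditions in the cold.

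You should therefore see CASK, at roughly 105 to 110 kDa, and BAD in the input and anti-Acheron lanes, with little or nothing in the IgG lanes. The BAD band may be modest relative to input because only part of the pool is bound. Bcl-2 and Bax should appear in the inputs but show no enrichment over IgG in the Acheron precipitates, and that pattern should hold across all three lysates.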